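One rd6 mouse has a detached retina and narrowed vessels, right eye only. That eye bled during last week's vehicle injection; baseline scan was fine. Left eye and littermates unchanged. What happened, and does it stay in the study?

This is almost certainly an injection injury. A normal baseline, bleeding during the procedure and changes confined to that eye all point that way, and rd6 causes slow, bilateral degeneration that would not explain it. The needle probably damaged a retinal or choroidal vessel, with blood or a tear lifting the retina. The narrowed vessels may reflect poor perfusion after the injury or a pressure spike.

I would exclude the right eye from the efficacy analysis but keep it in the record as a procedural complication. Even if it reattaches, detachment and subretinal blood kill photoreceptors, and a damaged vehicle eye would make your treatment look better than it is.

Whether the mouse stays depends on the design:

- If eyes are analyzed independently, the left can continue in its assigned group.
- If the right eye was the control for a treated left eye, drop the pair from the paired analysis and report the left descriptively.
- If the right was the only study eye, replace the animal if your numbers require it.

Follow any exclusion rules already in the protocol. If there are none, write them now, for example substantial hemorrhage, lens damage or detachment persisting at one week, and have someone masked to treatment apply them to every group. Report exclusions by group and show the analysis with and without them. If the study measures safety, this eye counts as an adverse event.

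Repeat the OCT and fundus examination within a week to document the outcome. A subretinal bleb normally flattens within a few days, so this is more than an expected bleb. Ask the vet to look today if there is squinting, discharge, clouding or a swollen or shrunken globe, which could mean pain or infection.

One case gives no reason to suspect the vehicle or the line. For the next session, use a fresh needle, avoid visible vessels, inject no more than about 1 µl slowly, and note any bleeding or reflux at the time.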